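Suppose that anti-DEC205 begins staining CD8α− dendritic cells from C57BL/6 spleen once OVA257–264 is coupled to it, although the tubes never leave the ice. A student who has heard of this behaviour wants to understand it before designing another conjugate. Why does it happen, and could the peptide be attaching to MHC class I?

It happens because the peptide itself binds the cells independently of DEC205. Its partner on the surface is unsettled, and being a class I epitope doesn't show that MHC class I is responsible.

The tests follow from treating the conjugate as a molecule with two grips. Bare antibody has only the receptor grip, so it mainly marks CD8α+ cells. An isotype bearing the peptide has only the cargo grip, so it marks both subsets faintly. The targeted conjugate has both, so both subsets stain and CD8α+ cells remain brighter. Compare these three on ice at 30 nM. To compete with one grip at a time, preincubate for 15 minutes with either 15 µM unmodified peptide or 100 µg/ml unlabelled antibody. The antibody blocks incompletely because the other grip survives.

You can remove that grip without identifying its partner. Genetically fused full-length ovalbumin lacks it, as does a coupled 36-residue peptide containing OVA257–264 and OVA323–339. Coupled CpG supplies yet another grip, so build the next reagent as a fusion with no oligonucleotide attached.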